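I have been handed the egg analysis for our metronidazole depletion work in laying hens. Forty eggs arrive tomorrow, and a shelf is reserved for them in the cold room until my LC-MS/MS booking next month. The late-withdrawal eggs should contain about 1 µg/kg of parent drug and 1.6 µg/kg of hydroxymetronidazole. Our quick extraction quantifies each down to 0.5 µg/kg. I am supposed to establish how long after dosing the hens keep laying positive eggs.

Both residues decline in refrigerated eggs, whereas they hold for a month at −20 °C. On that shelf I should expect to lose over half the parent drug and about three quarters of the metabolite.

My late eggs would be left with 1 × 0.40 = 0.4 µg/kg and 1.6 × 0.25 = 0.4 µg/kg. Neither would be quantifiable, and I would conclude that the hens cleared the drug sooner than they did. Adding deuterated standards at extraction would come too late to help.

So tomorrow I will homogenise each egg separately and freeze single-use portions at −20 °C. I will also borrow enough instrument time for a starting assay, then compare replicate stored portions with it before my booking, using fresh standards.

If I cannot get freezer space, I need solid-phase extraction with concentration, validated and calibrated from comfortably below 0.4 µg/kg to above my highest starting level. Those multipliers rest on little evidence, so I will use them only for planning. My report will give measured values and storage conditions.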